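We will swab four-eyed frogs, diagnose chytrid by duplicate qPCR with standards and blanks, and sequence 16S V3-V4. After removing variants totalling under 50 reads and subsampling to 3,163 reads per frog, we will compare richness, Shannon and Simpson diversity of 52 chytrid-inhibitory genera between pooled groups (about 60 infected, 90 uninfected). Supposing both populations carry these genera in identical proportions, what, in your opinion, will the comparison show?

The detail that stands out is that depth is equalized per frog, but the comparison is between pools of different sizes. The infected pool will hold about 190,000 reads and the uninfected pool about 285,000. Observed richness rises with sampling effort, so the larger pool could appear to contain more inhibitory genera even when the populations are identical.

For that to matter, many of the 52 genera would have to lie near the detection limit. A genus making up just 0.01% of reads would often be missed on one frog, but would contribute roughly 19 reads to the smaller pool and 28 to the larger, and so would normally be found in both. The 50-read filter has already removed the rarest variants, whose detection depends most on effort, and combining variants into genera makes detection easier still. Patchiness among frogs changes this little: a genus detectable on only 5% of animals has about a 95% chance of appearing among 60 frogs and 99% among 90. With a fixed list of 52 genera, both pools should be near their richness plateau, although a few very scarce genera might turn up in only one.

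Shannon and Simpson diversity are even less sensitive. They depend mainly on the proportions of the common genera, and a missing genus with a handful of reads barely moves either. Variation among frogs will add some scatter, but the difference between 60 and 90 animals should produce little systematic shift.

I would expect the same or nearly the same richness in both groups, with closely similar Shannon and Simpson values. Neither the sequencing depth nor the unequal group sizes should create a meaningful diversity difference.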